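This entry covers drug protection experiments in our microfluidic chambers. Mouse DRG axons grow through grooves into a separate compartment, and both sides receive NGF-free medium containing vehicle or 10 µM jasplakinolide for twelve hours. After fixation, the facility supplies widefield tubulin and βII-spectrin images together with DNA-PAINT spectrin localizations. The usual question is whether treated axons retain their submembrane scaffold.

1. Trace axons from tubulin alone, and measure how much of each trace contains spectrin. This dose spares the lattice in most places but leaves some stretches bare, which tracing from spectrin would hide. After alignment, divide spectrin-positive centerline length by the whole length.

2. Apply one background-based cutoff throughout, vary it to test the ranking, and inspect tubulin across gaps. Dim staining, defocus and breaks can all imitate depletion.

3. Work on single distal axons, away from tips. Limited evidence suggests that healthy proximal regions have weak periodicity, so validate the zone in untreated chambers.

4. Score order separately, because withdrawal disrupts it without lowering coverage. Autocorrelate 1,900 nm sections binned at 10 nm, average per axon, and record the 190 nm peak minus the 95 nm trough. Repeat without empty sections, which can pass for disorder.

5. Run NGF-fed chambers with drug and vehicle for the same duration. Depletion is documented in just one culture system at one dose, so its extent here needs measuring.

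6. Report both scores, since good order with reduced coverage means incomplete protection.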